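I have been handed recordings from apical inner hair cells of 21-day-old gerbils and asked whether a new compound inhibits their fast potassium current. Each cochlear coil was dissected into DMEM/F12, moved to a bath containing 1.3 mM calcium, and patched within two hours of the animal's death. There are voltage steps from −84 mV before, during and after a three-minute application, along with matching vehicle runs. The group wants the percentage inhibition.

These traces come from fast BK channels opening ahead of a slower delayed rectifier. Had the cells spent days in ordinary medium, I would expect BK to vanish by about day 5 and the immature inward rectifier to return, because millimolar calcium suppresses the resting transducer current that maintains maturity. I would then want cultures in 40 µM calcium. These cells were patched within two hours, however, so the usual analysis holds. I will measure current near −25 mV at 0.7–1 ms, calculate 100 × (1 − drug/baseline), and check washout and vehicle runs.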